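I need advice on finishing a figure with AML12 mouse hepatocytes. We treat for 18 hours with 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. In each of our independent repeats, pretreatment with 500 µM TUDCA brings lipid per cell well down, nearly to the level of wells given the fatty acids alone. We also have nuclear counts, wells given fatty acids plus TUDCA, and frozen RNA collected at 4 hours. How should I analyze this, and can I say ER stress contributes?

Compare the stressed cultures with and without TUDCA directly, treating each independent experiment as one replicate. Average the technical wells, pair the conditions by experiment, and report the reduction with its confidence interval. Plot the fatty-acid-only group alongside them.

A rich palmitate cocktail causes trouble when it hides a chaperone's effect, so that unchanged lipid gets mistaken for independence from ER stress. That calls for retesting at lighter loads. Your cells already return almost to the fatty-acid baseline at the load you use, so rescue is plainly visible and a palmitate series is unnecessary for this claim. Keep your recipe.

Finish with the routine checks. Confirm that nuclear counts are similar across groups, and see whether TUDCA lowers lipid in the wells without thapsigargin. Use the frozen RNA to measure CHOP and spliced XBP1, which should rise with thapsigargin and fall with pretreatment.

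If those checks hold up, write that the results support an ER stress contribution to the thapsigargin-enhanced lipid under these conditions. Stop short of calling it proof, since TUDCA acts in other ways too.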